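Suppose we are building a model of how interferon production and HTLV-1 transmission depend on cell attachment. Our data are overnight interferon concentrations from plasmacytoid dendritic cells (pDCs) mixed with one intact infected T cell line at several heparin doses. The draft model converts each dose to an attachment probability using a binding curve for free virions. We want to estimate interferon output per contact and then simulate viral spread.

Begin with how the signal arises. If sensing requires contact, interferon above background is roughly I = N × q, where N is the number of contacts and q is the output per contact.

For free virions, simple competition multiplies attachment by 1 / (1 + H/K), where H is the heparin concentration and K is the concentration that halves binding. This factor can only fall as H rises.

On intact cells, however, virions are embedded in a matrix that probably keeps competitors out. A long, charged heparin chain may also bind both matrix and pDC. Thus N can rise just where the model forces it down. Since q = I/N, the fit would then inflate output per contact. Bridging is unproven and the evidence for enhancement is narrow, so N must be measured at each dose.

1. Verify the contact assumption with infected-cell supernatant and a 0.4 µm transwell. Both should yield little interferon.
2. Combine 20,000 pDCs with 20,000 fluorescent infected cells per well in low-adherence plates, covering all doses for each donor.
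3. At 4–5 hours, harvest gently, fix and stain for CD123. Acquire about 8,000 imaging flow events and confirm conjugates visually.
4. Compute f = conjugates / (conjugates + single pDCs + single infected cells). With fixed inputs, f is an approximate index of N.
5. Read I in parallel wells at 20–24 hours. Relative output per contact is approximately [I(H)/I(0)] / [f(H)/f(0)]. Compare only within a donor and line, because contacts need not explain differences between lines.
6. Check that heparin leaves the response to a soluble TLR7 agonist unchanged, and that the envelope's receptor-binding domain inhibits the co-culture response.
7. Stimulate pDCs with viral matrix isolated without heparin, adding heparin afterward. An increase means that cell pairing alone is an incomplete model.

Nothing in this derivation determines transmission, which may hold steady as f and I increase. Fit that parameter to separate reporter T cell measurements before simulating spread.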